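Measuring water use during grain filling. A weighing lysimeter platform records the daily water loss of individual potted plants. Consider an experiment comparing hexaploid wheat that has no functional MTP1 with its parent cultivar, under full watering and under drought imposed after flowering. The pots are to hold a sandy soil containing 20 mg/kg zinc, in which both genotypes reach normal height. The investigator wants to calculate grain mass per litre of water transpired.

As designed, this experiment is likely to yield no mutant grain under either watering regime. MTP1 allows the stem nodes to retain surplus zinc, which otherwise reaches the flowers and poisons them. Plain compost can abolish male and female fertility. A soil with half that zinc permits normal stature but still no selfed seed, so height offers false reassurance.

The remedy is to change the rooting medium at the seedling stage. Rinse the roots of both genotypes completely clean, since adhering soil carries zinc, and fill the lysimeters with sand and perlite in equal volumes. Three times a week until ripening, supply an otherwise complete nutrient solution with ZnSO₄ reduced to 0.005 µM, about a hundredth of the usual level. Recalibrate the watering targets for this freely draining mixture.

Shortly before flowering, look for anthers about 4 mm long and pollen that turns black in iodine. The procedure rests on few plants of one cultivar, so establish that well-watered mutants set grain normally before attributing any loss to drought.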